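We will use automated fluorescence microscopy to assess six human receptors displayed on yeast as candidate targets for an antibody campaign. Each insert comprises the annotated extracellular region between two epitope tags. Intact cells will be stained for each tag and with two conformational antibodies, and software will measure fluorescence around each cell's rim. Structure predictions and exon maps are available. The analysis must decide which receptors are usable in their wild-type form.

No receptor will be rejected on its annotated construct alone. Hydrophobic membrane-proximal residues outside the fold, like native signal peptides, can dim both tags and nearly erase conformational binding. We will build versions with and without such segments, preserving structural cysteines and needed epitopes. Across three inductions, with exposure set on a well-displayed control, we will divide each geometric mean rim intensity by the trimmed version's value. Two reduced tags will indicate poorer display, and a larger antibody drop will suggest poorer folding. Because the evidence comes from one protein, each receptor gets its own comparison.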